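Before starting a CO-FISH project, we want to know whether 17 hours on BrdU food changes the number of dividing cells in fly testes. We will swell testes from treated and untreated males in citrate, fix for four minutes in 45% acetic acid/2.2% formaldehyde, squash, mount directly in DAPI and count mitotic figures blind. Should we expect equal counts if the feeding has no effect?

Best answer: You are putting DNA through strong acid, and aggressive preparation can generate products that get read as real. DNA footprinting has such a problem, where reactions intended for guanine and adenine also cut a thymine substitute, for unknown reasons, and add misleading bands.

To mislead you, though, the alteration has to register in your readout. In CO-FISH it can: 45% acid probably makes breaks that exonuclease extends into probe-binding stretches, even without BrdU. That is why that method calls for 13% acetic acid/4% formaldehyde.

Your slides go straight into DAPI, with neither enzyme nor probe, and you recognize mitotic figures by their condensed chromosomes. So yes, expect equal counts within sampling variation if feeding has no effect. Run this comparison with the 45% fixative as planned.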